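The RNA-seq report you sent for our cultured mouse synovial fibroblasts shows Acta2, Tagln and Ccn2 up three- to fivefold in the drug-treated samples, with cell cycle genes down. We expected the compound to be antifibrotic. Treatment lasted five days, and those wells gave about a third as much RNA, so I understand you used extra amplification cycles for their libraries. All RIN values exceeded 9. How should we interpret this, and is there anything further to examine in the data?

My best bet is that the compound slowed growth or killed some cells, leaving the treated wells sparser. Sparse fibroblasts spread on plastic and activate YAP and MRTF, which drive all three genes. The lower RNA yield fits, although direct profibrotic activity remains possible. Extra amplification is unlikely to create such a coherent pattern, and high RIN values don't exclude cell loss.

I would examine the data in this order:

1. Compare YAP targets (Ankrd1, Ccn1, Amotl2) with TGF-beta targets (Pmepa1, Smad7, Serpine1). A mainly YAP response favours density, though the pathways overlap.
2. Check Col1a1, Col3a1, Postn and Lox to see whether matrix genes rose too.
3. Look for stress or senescence, with Cdkn1a, Mdm2 and Il6 up and Lmnb1 down.
4. Compare duplication rates and genes detected. Amplification is confounded with treatment, so it cannot be corrected statistically.

The deciding experiment is to seed vehicle and treated cells at three densities, then compare these genes by qPCR at matched final cell counts. Include a 24-hour sample, before numbers diverge much, and a lower dose that spares growth. If sparse controls reproduce the signature, density is sufficient to explain it. If it persists at matched density, take a direct effect seriously. Adding TGF-beta1 at 2 ng/ml, with and without compound, would test antifibrotic activity more directly.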